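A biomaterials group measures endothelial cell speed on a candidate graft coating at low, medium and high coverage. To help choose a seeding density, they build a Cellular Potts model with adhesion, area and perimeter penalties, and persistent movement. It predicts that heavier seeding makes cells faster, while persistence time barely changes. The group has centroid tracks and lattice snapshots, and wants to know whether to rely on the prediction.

**Question 1. How could this model produce high speeds at high coverage without any cooperation between cells?**

Its penalties control how much area and boundary a cell has, but do not require a single connected body. Propelled cells may therefore disintegrate and interpenetrate where real ones would be stopped. The unchanged persistence is a warning sign, though it proves nothing alone.

**Question 2. What should the group do to find out?**

They should display each cell in a distinct colour and count its connected regions, respecting periodic wrapping. At each coverage, they should divide the number of cells with multiple regions by the total. Above all, they should repeat all three coverages with connectivity required and everything else fixed. They must also confirm that isolated cells remain realistically motile, recalibrating otherwise.

**Question 3. How should they read the outcome?**

If the gain disappears or reverses as cells become intact, it should not guide seeding. If it survives, it merits comparison with measured speed and persistence. Because the affected settings have not been mapped, either verdict needs checking at other reasonable propulsion and adhesion values.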